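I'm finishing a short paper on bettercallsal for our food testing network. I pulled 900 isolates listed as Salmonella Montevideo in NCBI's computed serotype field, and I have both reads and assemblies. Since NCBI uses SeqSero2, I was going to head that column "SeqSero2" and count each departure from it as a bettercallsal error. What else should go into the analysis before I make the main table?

Your table most needs a column from your own SeqSero2 run. NCBI's calls cannot stand in for it. Something like one call in twenty may change, often towards the same alternative serovar, and that could account for most of the errors you were about to assign. The rate is poorly established across serovars and the cause is unknown, so find out what happens with your 900.

Alongside that run, use bettercallsal on the reads and SISTR on the assemblies. Retain NCBI's answer, and list SISTR's antigen, core genome MLST (cgMLST) and overall answers individually. Fill the table with matching calls divided by isolates compared for every pairing. Look especially for isolates where local SeqSero2 and bettercallsal agree against NCBI.

Next, break the disagreements down by proposed serovar and changed antigen, with incomplete formulas in their own category. Put aside probable mixed samples, recognisable by multiple bettercallsal serovars and SISTR quality warnings. From those, SeqSero2 can construct a formula belonging to neither strain.

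For each remaining alternative, fetch references, laboratory-confirmed if available. Put them in a tree with your disputed and undisputed isolates, using fliC or fljB if an H antigen differs and the rfb cluster if the O antigen does. Then cluster the cgMLST allele profiles, and do the same separately for pangenome gene content.

Where the local calls, antigen tree and clusters all reject Montevideo, relabel or remove the group. Please don't let SISTR's cgMLST label overrule them. It reports the closest reference, so it can say Montevideo for an antigenically different relative. Seven-gene MLST may be equally blind.

Where only genome similarity favours a new name, leave the group unresolved. It could be another Montevideo lineage or a match to a mislabelled reference. Show results with and without it, and request antisera typing of representatives if cultures are available.

Finally, call your measure concordance, because bettercallsal inherits NCBI labels too. Tell readers that your selection could not capture Montevideo listed as something else.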